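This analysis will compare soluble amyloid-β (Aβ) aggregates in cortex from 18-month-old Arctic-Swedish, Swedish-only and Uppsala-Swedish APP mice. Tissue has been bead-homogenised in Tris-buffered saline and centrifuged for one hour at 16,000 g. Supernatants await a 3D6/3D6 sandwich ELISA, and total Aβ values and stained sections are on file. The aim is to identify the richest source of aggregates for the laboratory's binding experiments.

Each supernatant will be split, and one part spun at 100,000 g. Both will be assayed, giving concentrations C16 and C100 and a sedimentable share of 1 − C100/C16. Lines will be ranked separately at each force, alongside plaque compactness. Total Aβ will not guide selection, because dense cores mostly pellet while fragments of diffuse plaques probably remain at 16,000 g. Uppsala-Swedish cortex may thus rank first on C16 and last on C100. As that expectation rests on little evidence, we will choose using our own ranking at the force the binding experiments require.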